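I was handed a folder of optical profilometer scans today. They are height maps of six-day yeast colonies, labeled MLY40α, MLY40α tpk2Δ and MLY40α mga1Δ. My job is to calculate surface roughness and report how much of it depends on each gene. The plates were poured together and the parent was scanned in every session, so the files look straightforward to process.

These maps come from deleting genes in a stock that already has a RIM15 stop, 1216G>T, unlike its partner MLY41a. That lesion barely flattens colonies alone, but makes either mild deletion look severe. Subtracting parental roughness would credit the whole interaction to one gene.

I will label these knockouts as double mutants, have RIM15 sequenced, and request fresh deletions in verified MLY41a, scanned beside that parent. I must keep each contrast within one mating type, or the smaller, separate smoothing associated with MATα will creep into my estimate.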